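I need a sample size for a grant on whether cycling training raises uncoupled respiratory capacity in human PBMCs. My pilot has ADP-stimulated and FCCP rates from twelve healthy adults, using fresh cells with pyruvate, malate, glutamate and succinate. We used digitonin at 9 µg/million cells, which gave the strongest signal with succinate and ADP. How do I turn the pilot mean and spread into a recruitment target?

First divide each uncoupled rate (E) by its ADP-stimulated rate (P), after subtracting residual respiration. Healthy PBMCs should give about 1, and values under 0.8 deserve a flag. Your dose came from the top of a biphasic titration, which overdoses these cells, so your mean and spread may reflect detergent inhibition. Run the entire protocol separately at 2, 3, 4, 5 and 6 µg/million cells. Scant digitonin limits P, while surplus suppresses E and later both. Pick the dose giving high, matching rates, repeat the pilot there, and calculate recruitment from those data.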